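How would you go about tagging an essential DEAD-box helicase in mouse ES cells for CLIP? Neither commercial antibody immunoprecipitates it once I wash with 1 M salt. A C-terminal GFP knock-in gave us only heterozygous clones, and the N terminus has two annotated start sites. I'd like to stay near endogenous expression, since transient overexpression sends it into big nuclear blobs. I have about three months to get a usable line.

I'd knock a small tag, such as 3xFLAG or V5, into the endogenous N terminus, just after the downstream start codon. If the two starts are in frame and share that exon, both isoforms get tagged. Check this first, along with ES cell ribosome profiling data to see which start is used. My pick is V5, which works internally and generally tolerates 1 M salt.

The GFP result could mean a sensitive C terminus, or simply inefficient editing. Sequence the untagged alleles, since finding only wild-type or harmless changes despite efficient cutting hints that the fusion can't support growth.

Electroporate Cas9 RNP cutting within about 10 bases of the insertion, with a single-stranded donor carrying 50 to 60 base arms, a short linker and a guide-blocking silent mutation. Pick 96 colonies, sequence the positives and keep two or three with normal expression, localization and karyotype. Allow six to eight weeks, and target the C terminus with V5 in parallel as insurance.

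Meanwhile, try GFP nanobody beads on your heterozygotes. They tolerate 1 M salt, and one tagged allele is enough for CLIP if the fusion behaves normally. Include untagged and no-UV controls.

If nothing looks promising by week six, use an inducible piggyBac copy, titrating doxycycline to endogenous levels.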